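When does an automatic count include things that nobody meant to count? In today's reading on pollen, viability is the number of stained grains divided by all grains. Some genotypes carry little stained blobs, probably expelled cytoplasm, which enter only the stained count and make the pollen look healthier than it is.

The biofilm example is similar. When viruses burst bacteria, mutants that make no matrix can still gather into clumps. Software scores these dark patches as biofilm and hides the defect. In both cases an outline is accepted as proof of identity, and the lookalikes favour certain samples. Now for my own job.

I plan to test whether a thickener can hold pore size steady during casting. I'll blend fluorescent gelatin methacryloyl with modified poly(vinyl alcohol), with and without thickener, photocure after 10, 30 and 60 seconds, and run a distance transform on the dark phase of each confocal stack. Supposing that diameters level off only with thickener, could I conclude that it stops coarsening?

I too would be trusting outlines, since every bright edge is taken for a pore wall. My equivalent of the blobs and clumps is a matrix droplet trapped within a coarsened pore. It adds a boundary, so my numbers would fall where theirs rose. Droplets confined to the thickened blend could produce a plateau while the walls kept moving apart.

So I couldn't conclude that yet, even with perfect segmentation. Nor would a matrix stain help, because the droplets really are matrix. I'll identify islands entirely surrounded by pore in 3D, count them as pore space in a duplicate mask, and recompute both curves. I'll credit the thickener only if the plateau survives and manual wall-to-wall measurements agree.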